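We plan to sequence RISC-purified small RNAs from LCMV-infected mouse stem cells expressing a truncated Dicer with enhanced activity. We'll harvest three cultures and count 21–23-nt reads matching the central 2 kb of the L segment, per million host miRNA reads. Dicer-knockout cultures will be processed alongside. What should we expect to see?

You are defining a class of RNA by length, which overcounts whenever something else of that length meets the same criteria. LCMV does make such RNAs. They carry a non-templated 5′ G, appear largely Dicer-independent, survive RISC purification and spread upward from 20 nt. Whole-genome counts need soft-clipped alignment to tally them apart from terminal siRNAs. The ambiguity resembles that of lengthened sugar chains leaving a column together with their starting material.

Those RNAs come from the segment termini, however, and your interval lies kilobases from either end. They cannot enter your count.

If Dicer processes this region, expect a peak near 22 nt on both strands that diminishes in the knockout. Numbers may be modest, because likely siRNAs concentrate near the ends. Use your ordinary alignment, plot the lengths, and count the window as planned.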